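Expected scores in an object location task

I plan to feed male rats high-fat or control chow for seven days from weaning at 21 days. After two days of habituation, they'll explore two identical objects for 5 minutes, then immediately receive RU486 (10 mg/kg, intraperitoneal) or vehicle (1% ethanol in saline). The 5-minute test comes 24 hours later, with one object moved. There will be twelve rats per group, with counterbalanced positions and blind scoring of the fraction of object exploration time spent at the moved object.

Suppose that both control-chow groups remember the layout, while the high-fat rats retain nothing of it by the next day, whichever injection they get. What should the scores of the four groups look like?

Both control-chow groups should score above 0.5, at roughly 0.6 to 0.7, and both high-fat groups should average about 0.5. That gives an effect of diet, with no rescue by RU486.

Rats that remember the layout tend to spend more time investigating the object that has moved. The preference is usually moderate because they still visit the other object. Your supposition does not require the two control-chow means to be identical, only that both reflect this memory.

Rats that retain nothing have no remembered position to compare with, so they should divide their time about equally. Counterbalancing prevents a favourite corner from systematically shifting the group mean, and using a fraction allows for differences in total exploration. Forgetting therefore produces scores around chance, with individuals on either side of it.

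With twelve rats per group and a standard deviation of roughly 0.1, each mean would have a standard error near 0.03. Test each group against 0.5, and compare the groups with a two-way analysis of diet and injection.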